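Dear student,

Truncation experiments are supposed to tell us which parts of a protein hold DNA. Sometimes, though, a tag harmless to the complete protein weakens the truncated one, probably by blocking a backup contact, and the missing part gets undeserved credit.

Similarly, a dye is meant only to make an inhibitor visible. But Alexa647 makes one inhibitor of the enzyme BACE1 far less potent, possibly through shape or charge, and fixed cells containing the enzyme go unstained. Each label produces a loss that resembles biology.

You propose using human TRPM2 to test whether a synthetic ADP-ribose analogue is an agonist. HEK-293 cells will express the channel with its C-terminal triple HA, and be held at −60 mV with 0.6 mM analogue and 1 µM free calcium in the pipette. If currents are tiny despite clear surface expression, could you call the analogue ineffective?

Your negative would also come from a modified molecule whose working parts may be hindered. The repeats stand where the tag and dye stood, and your analogue would take the blame. Although triple-HA TRPM2 reaches the membrane, even ADP-ribose itself gives much reduced currents, and H2O2 does almost nothing, probably because the NUDT9H gating domain is disturbed.

Please shorten the tag to one HA followed at once by a stop codon, which largely rescues the channel. Check it against untagged and mock cells with 0.2 and 0.6 mM ADP-ribose, and once those currents are robust, test your analogue alongside at the same calcium concentration.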